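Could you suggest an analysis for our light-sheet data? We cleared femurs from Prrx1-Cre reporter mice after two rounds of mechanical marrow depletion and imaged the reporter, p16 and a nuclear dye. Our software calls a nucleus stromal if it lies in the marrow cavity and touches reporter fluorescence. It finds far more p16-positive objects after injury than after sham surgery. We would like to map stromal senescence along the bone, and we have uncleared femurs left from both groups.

Your software needs an adipocyte channel before it can make that map. Prrx1-Cre, like Lepr-Cre, labels marrow fat as well as stroma, and repeated injury increases that fat. An adipocyte nucleus touches reporter fluorescence too, so much of your map may show p16 in fat cells.

1. Cut thick sections from the remaining femurs and stain for p16, perilipin, LepR and nuclei.
2. Collect confocal stacks fine enough to distinguish an adipocyte's own nucleus from a stromal nucleus pressed against it. Whole-bone imaging may merge them.
3. Divide reporter cells into adipocytes, LepR-positive stroma lacking perilipin, and the remainder.
4. For every animal and region, record each category's density, its percentage positive for p16, and its contribution to all positives.
5. Compare with shams, keeping sexes apart because females may gain more fat.

Base the stromal map on the percentage positive within stroma. If only adipocyte abundance changes, report altered marrow composition. The evidence for mainly adipocytic signal comes from a single Lepr-traced injury model, so let step 4 establish the proportions for your driver.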